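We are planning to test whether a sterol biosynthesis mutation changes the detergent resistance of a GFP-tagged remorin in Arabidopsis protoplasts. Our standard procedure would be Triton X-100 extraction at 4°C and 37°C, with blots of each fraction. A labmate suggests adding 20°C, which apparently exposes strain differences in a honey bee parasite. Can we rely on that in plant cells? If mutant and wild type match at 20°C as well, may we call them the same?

Add it, but expect that you may have to tune it. Without a middle temperature, samples that pellet cold and dissolve warm look identical wherever in that interval they dissolve. Your labmate is right about Lotmaria passim: two related acylated reporters stay mostly insoluble at 20°C in wild type and dissolve in the LpBBS2 mutant, though the strains agree at 4°C and 37°C.

The reasoning carries over to plants, but one trypanosomatid mutant is a slim basis for predicting the right temperature for remorin. A match at 20°C tells you little if both samples are fully soluble or fully pelleted.

Extract both genotypes together at all three temperatures, using equal protoplast numbers, 1% Triton X-100 already at temperature and a 10-minute incubation. Blot equal volumes of volume-matched pellet and soluble fractions, with cytosolic GFP as a lysis control. If remorin dissolves in both at 20°C, step downward, and if it stays pelleted in both, step upward. Then lock in the temperature and repeat with independent preparations. Report no detectable change only if the pellet-to-soluble ratios agree where remorin is partly dissolved.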